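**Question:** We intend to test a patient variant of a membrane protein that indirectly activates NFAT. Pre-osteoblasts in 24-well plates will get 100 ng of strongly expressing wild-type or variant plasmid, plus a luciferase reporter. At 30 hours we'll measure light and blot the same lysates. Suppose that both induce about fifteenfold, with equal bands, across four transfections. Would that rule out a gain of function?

**Best answer:** Most readers will ask whether the variant is simply expressed less well, but equal bands would dispose of that. My concern is that both proteins will be far more plentiful than cells normally make them. With enough copies, even modest activity can use up a readout's range. Drug researchers encounter this when an overexpressed, spontaneously active receptor binds its partner arrestin before any drug arrives, and the drug's real effect appears only once receptor DNA is reduced.

Your active wild type could fill the range as that receptor does, hiding whatever the mutation adds. Four transfections would just repeat the bias, and a consequential variant might be labelled benign.

So no, it wouldn't. In pre-osteoblasts, a roughly threefold advantage can vanish by 24 hours, probably because something in the response saturates, though the limiting step is unknown. Add a harvest about 9 hours after the mix goes on, since even indirect signalling can be measurable then. If you have spare cells, also run a twofold dose series from about 6 ng at 24 hours, balanced with neutral plasmid. Calculate variant over wild-type induction separately for each condition, and base your conclusion on those where both responses are clear but haven't levelled off.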